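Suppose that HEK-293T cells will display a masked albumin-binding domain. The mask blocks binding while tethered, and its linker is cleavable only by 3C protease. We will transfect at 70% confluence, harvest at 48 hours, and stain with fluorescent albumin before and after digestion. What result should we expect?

An activator is being added to living material, which raises the question of whether some is there already. A purified DNA-unwinding enzyme, for instance, can run without added ATP, probably on nucleotide carried through purification.

For that to inflate our baseline, the cells must make something that cuts this linker. They do express the matrix metalloproteinases MMP-2, -11, -15, -16 and -17, which can almost fully unmask constructs with broadly MMP-cleavable linkers. Results with those linkers vary between laboratories and need checking; marimastat only reduces their background, whereas a five-gene knockout can remove it.

Our linker, however, requires 3C, which these cells lack. Expect weak staining before digestion and roughly the unmasked signal afterwards. Use ordinary HEK-293T without inhibitor, and normalise to expression as usual.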